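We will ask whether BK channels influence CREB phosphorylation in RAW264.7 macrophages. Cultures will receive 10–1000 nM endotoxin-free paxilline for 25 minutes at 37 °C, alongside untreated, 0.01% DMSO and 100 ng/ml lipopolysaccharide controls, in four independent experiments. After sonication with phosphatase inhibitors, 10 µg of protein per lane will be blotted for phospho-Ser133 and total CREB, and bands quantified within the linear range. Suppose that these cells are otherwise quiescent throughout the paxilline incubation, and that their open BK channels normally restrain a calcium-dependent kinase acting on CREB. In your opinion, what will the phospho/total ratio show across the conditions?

Paxilline is a membrane-permeant BK blocker that acts at nanomolar concentrations, while its better-known off-target effect, SERCA inhibition, generally needs several micromolar or more. If open BK channels restrain a calcium-dependent kinase, blocking them should increase Ser133 phosphorylation within minutes. Total CREB will barely change in 25 minutes.

Could paxilline instead raise the signal by activating the macrophages generally, as lipopolysaccharide does? That would require a contaminant or a separate inflammatory action. The preparation is endotoxin-free, the cells are otherwise quiescent, and the exposure leaves little time for a secondary cytokine loop, so this explanation does not apply here.

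I expect untreated and 0.01% DMSO cultures to show similar, low phospho/total ratios. Paxilline should raise the ratio in a concentration-dependent way, with a smaller effect at 10 nM and a clearer one at 100–1000 nM, possibly levelling off as block saturates. Lipopolysaccharide should also raise it through TLR4 signalling, although its size relative to the paxilline response cannot be predicted. The paxilline increase would reflect release of the kinase from BK restraint.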